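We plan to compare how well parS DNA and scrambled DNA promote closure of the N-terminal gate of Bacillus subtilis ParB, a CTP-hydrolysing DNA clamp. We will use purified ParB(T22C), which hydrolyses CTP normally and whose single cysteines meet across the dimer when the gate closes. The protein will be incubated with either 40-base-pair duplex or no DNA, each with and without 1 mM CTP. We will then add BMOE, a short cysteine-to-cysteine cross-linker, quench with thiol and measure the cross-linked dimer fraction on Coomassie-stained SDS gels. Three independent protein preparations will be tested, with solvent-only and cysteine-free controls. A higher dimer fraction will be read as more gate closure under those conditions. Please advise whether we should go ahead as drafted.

The number I will write down is the dimer band's share of the ParB stain in a lane. For a closed gate to contribute, both cysteines must be reduced, BMOE must bridge them before the quench, and the product must enter the gel and stain. Could any of those steps differ between parS and scrambled DNA while closure stays the same?

My first thought is that BMOE is irreversible, so it could collect brief encounters between open gates and overstate the fraction closed at any instant. But maleimides react quickly, and an open subunit whose cysteine takes its own BMOE is soon unable to pair with another capped subunit. The DNA-free and CTP-free lanes show the resulting background. The claim is also only comparative, so it does not need the dimer fraction to equal true occupancy.

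Could parS crowd separate dimers together and produce links between them? A 40-base-pair duplex holds little protein, and from what I know of ParB, closed clamps slide off such short DNA. That escape does not erase the signal, because I am measuring the protein's gate and not its retention on DNA. Crowding through binding alone would also appear in the parS lane without CTP.

Hydrolysis might matter more, since clamps reopen and parS stimulates turnover. However, I know ParB to be a slow enzyme, so at ordinary micromolar concentrations and incubations of minutes, it will barely dent 1 mM CTP. The mutant hydrolyses normally, and the balance of closing and reopening is part of what the phrase "under those conditions" covers.

That leaves dimers formed by other chemistry. Disulfides would show in the solvent-only lanes, and linkage through other residues would show with the cysteine-free protein. Neither duplex carries thiols to consume BMOE, the ratio within each lane cancels loading differences, and three preparations cover an unusually oxidised batch.

I find no likely way for the band to mislead this comparison, and I am confident in the reading. I expect the most dimer with parS plus CTP, and we should go ahead as drafted.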